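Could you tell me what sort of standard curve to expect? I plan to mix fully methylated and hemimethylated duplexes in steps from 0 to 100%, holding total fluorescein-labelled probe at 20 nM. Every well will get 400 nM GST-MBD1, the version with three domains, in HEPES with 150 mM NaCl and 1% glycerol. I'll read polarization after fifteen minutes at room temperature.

People often worry about viscosity with polarization, but your glycerol is low and equal in every well, so it won't distort the curve. I would look instead at asking a protein with three binding heads to choose between near twins. Each head has some attraction to any partner of opposite charge, and tethering them together probably makes that attraction sufficient for binding, with or without the feature they are meant to recognize.

Along your series, the methylation changes but the amount of charged DNA stays constant. You may therefore get a high, almost flat line. Compared with free probe it will look like an excellent signal, yet it won't tell you the composition of an unknown, and you might waste time blaming the oligonucleotide supplier.

This tandem reader can show essentially no methylation preference at 150 mM NaCl. Whether competitor DNA would rescue it is untested. For your pair, start at 400 mM NaCl and 1.5 µM reader, in 20 mM HEPES, pH 7.4, with 0.5 mM each of EDTA and DTT. Raise both together, since salt weakens binding and 400 nM protein may then be too little.

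The effect hasn't been consistent across labs, so first titrate your two pure probes to several micromolar reader at 150, 300 and 400 mM. Pick a salt concentration with a large affinity ratio and near saturation of the fully methylated probe, set the reader near the geometric mean of the dissociation constants, and then check your mixtures for linearity.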